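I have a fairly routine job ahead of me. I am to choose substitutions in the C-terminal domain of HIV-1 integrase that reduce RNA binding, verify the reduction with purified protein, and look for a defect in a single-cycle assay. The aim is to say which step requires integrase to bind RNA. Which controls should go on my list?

Verifying RNA loss tells me I hit my target, but I also need to know what else I hit. This domain binds the host protein INI1 through a region overlapping the one needed for TAR. The obvious choices, K264A/K266A and R269A/K273A, lose roughly as much INI1 binding as TAR binding when the domain is tested alone.

Could I get by with LEDGF as my protein control? I couldn't, because W235E would pass that check while barely binding INI1.

Each full-length candidate therefore goes into an INI1 pull-down, in triplicate, at an input too low to saturate. Beside it I'll load matching amounts of wild type, W235F as a substitution that preserves binding, and W235E as one that destroys it. Where a candidate resembles wild type and W235E fails, I'll blot its virions for INI1.

With luck, something will lose RNA binding and pass both checks. For anything that loses both partners, I'll say the region is required, and single out RNA only on independent evidence. The two W235 constructs go on today's cloning list.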